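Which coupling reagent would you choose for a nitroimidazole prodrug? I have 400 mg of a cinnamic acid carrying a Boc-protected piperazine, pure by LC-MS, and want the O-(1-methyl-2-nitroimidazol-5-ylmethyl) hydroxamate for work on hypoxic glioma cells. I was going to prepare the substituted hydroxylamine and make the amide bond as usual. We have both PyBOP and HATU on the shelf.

I would use neither, because that hydroxylamine is unstable, and even fresh material may let you down. Turn your acid into the hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride, leaving Boc on. Give it 20 minutes with sodium hydride in dry DMF at −5 °C, then 18 hours with the chloromethyl nitroimidazole, warming to room temperature. Roughly 70–85% O-alkyl product is plausible, but try a little first and check connectivity by carbon NMR. The chloride is a potent alkylator, and hydride in DMF risks runaway, so stay small and never heat.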